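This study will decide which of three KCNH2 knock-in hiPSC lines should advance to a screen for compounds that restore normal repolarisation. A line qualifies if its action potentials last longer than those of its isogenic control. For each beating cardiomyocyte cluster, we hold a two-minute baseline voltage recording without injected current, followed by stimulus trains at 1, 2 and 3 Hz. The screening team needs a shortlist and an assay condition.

Eligibility will rest on both baseline and 1 Hz APD90, with correction for multiple tests. Selection from stimulated beats alone could reject a useful line, probably because pacing forestalls late-diastolic voltage differences. Faster trains will not determine eligibility, because long-APD clusters lose capture first.

In both conditions, we will average duration, take-off potential, upstroke velocity and cycle length over at least ten consecutive stable beats. A line prolonged only at baseline will advance if it beats no slower than its control, or remains prolonged at overlapping cycle lengths. Its screen will then use spontaneous beating.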